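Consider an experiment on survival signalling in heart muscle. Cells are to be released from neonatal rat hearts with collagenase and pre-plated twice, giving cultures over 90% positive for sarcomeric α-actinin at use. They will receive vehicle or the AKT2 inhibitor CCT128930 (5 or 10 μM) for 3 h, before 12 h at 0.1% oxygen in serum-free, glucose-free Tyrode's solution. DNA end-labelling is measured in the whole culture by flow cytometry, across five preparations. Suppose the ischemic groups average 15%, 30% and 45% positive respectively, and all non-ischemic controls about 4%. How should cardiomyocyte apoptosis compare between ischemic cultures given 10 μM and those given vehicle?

The obvious reading is that 10 μM inhibitor triples apoptosis during ischemia, from 15% to 45%. Because flow cytometry counts the whole culture, dying fibroblasts could be mistaken for dying cardiomyocytes. However, non-myocytes make up less than 10% of the cells. Even if they went from none labelled to all labelled, they would supply at most 10 points of the 30-point rise. The intermediate value at 5 μM supports a dose-dependent effect, and the 4% in non-ischemic controls shows that the drug alone causes little death. The reading holds: cardiomyocyte apoptosis, as measured by end-labelling, should be roughly three times as high with 10 μM as with vehicle.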